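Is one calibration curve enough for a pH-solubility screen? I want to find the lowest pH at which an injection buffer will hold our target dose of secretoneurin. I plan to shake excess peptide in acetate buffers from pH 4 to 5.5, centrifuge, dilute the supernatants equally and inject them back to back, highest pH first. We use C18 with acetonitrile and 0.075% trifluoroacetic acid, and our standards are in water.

One curve can serve if it covers your range and recovery is good, but put blanks after concentrated injections. Solubility is usually lowest near the isoelectric point, so your weakest samples will probably follow your strongest. Under your chromatographic conditions, a 33-residue peptide with a pI around 4 reportedly carries over, especially without much protamine. Secretoneurin fits that profile, and you could approve a pH that cannot hold your dose. Pushing the final acetonitrile from 66.5% to 98% reportedly does not cure it.

Test before spiking anything, as protamine may coat the flow path. After a clean blank, run your top standard, water and a 75 µg/mL protamine blank. Get both blanks clean, then repeat with 75 µg/mL protamine in the standard. That is a practical recipe, although other fixes may do just as well.

If clear carry-over becomes negligible or the standard's area grows, with no haze or peak overlap, spike all standards and diluted supernatants and check recovery in one. Otherwise, stay unspiked, try needle washes for any residue and blank until clean. In both cases, reverse your order and start at pH 4.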